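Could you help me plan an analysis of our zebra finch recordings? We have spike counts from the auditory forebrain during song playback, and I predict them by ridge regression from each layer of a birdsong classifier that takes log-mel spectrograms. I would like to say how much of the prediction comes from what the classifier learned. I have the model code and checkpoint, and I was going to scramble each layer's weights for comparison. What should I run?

Make your comparison network by calling the model constructor with its default initialization. Load neither trained weights nor normalization statistics, keep the log-mel preprocessing identical, and repeat with several seeds.

Default weights are usually small and pass along most of the song's information. Trained weights tend to be larger, and scrambling them can lose that information, probably by saturating units. You would then count the damage as learning. Direct evidence for this is limited, so score a scrambled copy too if you want its size for birdsong.

Next, predict the spikes straight from the classifier's log-mel input, using the same regression and time lags. Early untrained layers should score about as well. If they fall far short, inspect them for saturated or silent units before going further.

For each layer, report the trained score minus the mean score across fresh seeds. Beside it, show your best spectrogram baseline, chosen on validation data from candidates that include a cochleagram and log-mel features. Since your classifier is handed a spectrogram, the benefit may be modest.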